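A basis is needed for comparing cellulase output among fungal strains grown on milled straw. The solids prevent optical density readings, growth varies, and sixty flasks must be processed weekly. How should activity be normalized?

I would compare strains as units per gram of initial dry straw, keeping straw loading, liquid volume and inoculum fixed. In submerged culture this is equivalent to units per millilitre, corrected for evaporation. It is easy for sixty flasks and avoids rewarding poor growers for having a small denominator.

A reasonable starting setup is 50 mL of medium with 2% straw in 250 mL flasks, inoculated to a million spores per millilitre. Use one sieved batch of straw, triplicate flasks, and a reference strain and uninoculated control every week. Sample on days 3, 5 and 7 so that slow strains get a fair hearing.

For total cellulase, run a scaled-down filter paper assay in 50 mM citrate, pH 4.8, for 60 minutes at 50 °C. Include a blank without paper for each supernatant, since straw cultures carry their own reducing sugars. Report activity both directly and as a percentage of that week's reference.

If you also need to know whether a strain secretes more or simply grows more, add a biomass estimate for the shortlist:

- Ergosterol by HPLC is my first choice, because clean straw contains very little. Content varies with strain and age, so calibrate against each strain's mycelium grown without solids.
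- Glucosamine after acid hydrolysis can be measured colorimetrically if you lack HPLC, but it includes dead mycelium and needs a straw blank.
- Quantitative PCR suits larger batches, provided you check DNA recovery and inhibition with a spike.

Avoid total dry weight, which mixes fungal growth with straw loss. Units per milligram of secreted protein are useful for judging the potency of the enzyme mixture, but do not measure output.

Weigh the flasks at the start and around each sampling to track evaporation, and freeze all the harvested solids so that biomass can be measured later. Cellulases also bind to straw, so check a buffer wash containing 0.1% Tween 80 for extra activity before choosing between close finalists.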